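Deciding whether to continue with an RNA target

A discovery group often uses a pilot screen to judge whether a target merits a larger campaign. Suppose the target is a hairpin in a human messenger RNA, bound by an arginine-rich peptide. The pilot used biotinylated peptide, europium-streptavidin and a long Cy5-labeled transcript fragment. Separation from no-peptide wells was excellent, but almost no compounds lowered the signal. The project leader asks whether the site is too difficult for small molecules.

Test whether the unlabeled natural partners can suppress the signal before interpreting the hit rate. Titrate each into the assay, alongside its binding-site mutant, and follow the ratio of emission at 665 nm to that at 615 nm. Only the wild types should compete. Then replace each labeled partner with its labeled mutant, which should bring the ratio toward background.

If the signal survives wild-type competition or mutation, the empty hit list says little about the target. Streptavidin detection can produce intense nonspecific signal whichever partner carries biotin, and extra RNA can support signal independent of the binding site. Such an assay separates cleanly from blanks while missing real inhibitors.

The remedy is to change the tag or trim the RNA. Try 50 nM FLAG-tagged peptide, 50 nM short Cy5 hairpin and 2.5 nM europium anti-FLAG. Accept a weaker signal if it passes the controls, and repeat the pilot before judging the target.

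This behavior is known from Tat-TAR in one buffer and may not extend to every pair. If the original assay passes, its low hit rate stands.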